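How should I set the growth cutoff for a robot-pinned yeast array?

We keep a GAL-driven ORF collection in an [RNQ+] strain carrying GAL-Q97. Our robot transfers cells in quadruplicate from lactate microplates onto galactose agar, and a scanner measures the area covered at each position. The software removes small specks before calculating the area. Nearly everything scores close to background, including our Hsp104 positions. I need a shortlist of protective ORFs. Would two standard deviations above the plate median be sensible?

When Q97 and a suppressor switch on together, aggregation can outrun protection, so real rescue may appear only as specks. Your software deletes that signal. Turn the filter off and count colonies, looking for ORFs that repeatedly exceed empty vector.

For the shortlist, grow the array overnight in selective 2% galactose, match densities and repin. Select positions with even growth beyond equally treated vector. Protected cells probably accumulate overnight as Rnq1 seeds are lost. Support comes from limited manual spotting, so first check on one plate that Hsp104 fills in while vector stays inhibited.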